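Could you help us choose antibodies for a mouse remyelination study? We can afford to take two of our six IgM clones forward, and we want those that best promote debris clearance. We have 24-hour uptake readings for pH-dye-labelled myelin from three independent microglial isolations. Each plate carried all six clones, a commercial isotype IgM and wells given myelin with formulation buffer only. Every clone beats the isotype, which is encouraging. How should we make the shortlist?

Most people would advance the two clones furthest above the isotype. However, control IgM can drag uptake below baseline, so all six could be inactive.

Subtract background and, within each isolation, calculate clone/buffer, isotype/buffer and clone/isotype. Derive confidence intervals from the log ratios across isolations, then back-transform. Keep only clones whose clone/buffer interval lies above 1, require the same of clone/isotype for specificity, and rank the survivors by clone/buffer. If none survives, postpone the mice.

Evidence for this suppression is limited, so let isotype/buffer show whether your product causes it.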